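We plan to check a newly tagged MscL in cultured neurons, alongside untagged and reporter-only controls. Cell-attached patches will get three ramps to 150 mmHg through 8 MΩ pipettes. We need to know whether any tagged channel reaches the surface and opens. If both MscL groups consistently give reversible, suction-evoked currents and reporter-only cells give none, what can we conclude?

A short series catches a specimen while its internal supports may still be restraining the sensor. In neurons, early MscL responses are often partial, probably because of the cytoskeleton, and their thresholds can disguise differences that later, full responses reveal.

That may well happen in your patches, but it misleads when you compare sensitivities. You are asking whether the tagged channel works at all, and even a partial response requires channels opening in the surface membrane. Restraint could weaken that signal, but couldn't create it.

With silent reporter-only controls, you could conclude that the tagged construct gives functional surface channels. Keep your three ramps, and report how many cells respond in each group.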